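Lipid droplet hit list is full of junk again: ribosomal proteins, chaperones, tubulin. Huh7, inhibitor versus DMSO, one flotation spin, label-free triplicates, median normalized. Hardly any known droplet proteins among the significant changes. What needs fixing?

Fix the purification first, because one flotation carries over plenty of cytosol and ER. Median normalization then follows that background, and if the inhibitor changes droplet yield, contaminants can look regulated.

Check PLIN2, PLIN3, ACSL3 and ABHD5 in your existing data. Erratic intensities suggest inconsistent recovery, while a shared shift suggests a yield or normalization difference. If they are strong and steady, the inhibitor may simply leave the core coat alone.

For the next prep, I would make these changes:

- Lyse gently, adjust the postnuclear supernatant to 20% sucrose, and float through 5% sucrose and a buffer layer at about 100,000 × g for an hour.
- Collect a minimal volume, ideally with a tube slicer, and refloat twice. If background persists, try 100 mM sodium carbonate, accepting some loss of real peripheral proteins.
- Blot for PLIN2, calnexin and tubulin before submitting.
- Prepare four or five replicates as matched pairs, normalize to a panel of droplet residents, and distrust hits driven by imputation.
- Measure triglyceride and run the input lysates to separate recruitment from changes in droplet mass or expression.

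If yield is low, 200 µM oleate overnight helps, provided it suits your biology. If contaminants survive all this, profile neighboring gradient fractions and keep the proteins that peak with PLIN2.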